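A quick count of malaria cysts in mosquito guts can suggest far more infectious insects than there will ever be. In the heat, many established infections stop short of the salivary glands, perhaps because cysts are destroyed or never rupture. The glands themselves must be examined.

Biochemists can similarly overcount DNA loaded into the protein ring cohesin. An incomplete assembly retains DNA through the customary cold washes, and lets go during a long soak in warm, concentrated salt. In both fields, a stage along the route gets mistaken for the destination.

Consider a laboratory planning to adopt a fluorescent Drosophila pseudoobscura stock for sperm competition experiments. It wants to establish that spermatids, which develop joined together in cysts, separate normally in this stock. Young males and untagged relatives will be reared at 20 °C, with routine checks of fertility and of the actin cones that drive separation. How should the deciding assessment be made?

The routine checks again stop short of the endpoint, allowing unfinished cases to pass. Travelling cones resemble gut infections or half-loaded rings, and successful cysts can provide offspring despite failed neighbours. A damaged stock might become the laboratory's standard.

In D. melanogaster, fertility, orderly cones and large bulges of collected cytoplasm can accompany failure in about half the cysts. Evidence is scant, and other species need their own check.

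That check is electron microscopy of testis cross-sections from several males. Use the untagged flies to define mature cysts, since immature ones naturally share cytoplasm. Score membrane enclosure of each spermatid and removal of cytoplasm as separate outcomes, and accept the stock only when both match controls within an agreed, preset margin.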